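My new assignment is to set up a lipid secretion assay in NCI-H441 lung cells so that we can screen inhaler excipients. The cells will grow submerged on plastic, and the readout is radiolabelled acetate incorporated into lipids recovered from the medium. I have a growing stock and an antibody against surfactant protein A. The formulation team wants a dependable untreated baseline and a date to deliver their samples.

The natural first move would be to leave the monolayers until they stop dividing, fill with lipid and stain strongly with the antibody. I know that this reasoning fails in A549 cells held unpassaged in DMEM. Their secretion per unit protein is best near day 7, and their phosphatidylglycerol synthesis ebbs to a trace by day 25. The mature appearance comes with collapsing respiration, and around a third of the cells may be dead or dying.

I cannot assume that H441 follows the same calendar, so I will let measured output choose the date. I will seed matched dishes for days 4, 7 and 10, adding a later set in case this line is slower. Each gets 0.5 µCi/mL carbon-14 acetate, without serum, for its last 48 hours. I will multiply medium lipid counts per millilitre by volume, divide by cell protein, and follow cellular phosphatidylglycerol by thin-layer chromatography.

Unlabelled companions get annexin V and propidium iodide, because shed membranes could pass for secretion. The screen will use the age that combines strong output with good viability.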